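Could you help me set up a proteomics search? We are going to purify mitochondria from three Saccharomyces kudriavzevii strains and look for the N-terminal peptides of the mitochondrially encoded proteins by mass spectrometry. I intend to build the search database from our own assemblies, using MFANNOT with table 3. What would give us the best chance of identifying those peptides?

Table 3 annotations from MFANNOT can begin at the wrong codon, AUA, leaving the true N-terminal peptides out of your search. Is that because the table reads AUA as methionine? My best guess is yes.

Annotate your assemblies and the S. cerevisiae reference with tables 3 and 4, then hold the raw starts against curated homologs. Where table 4 brings back the conserved AUG, try its coordinates first, checking for lingering truncations or extensions. Its proteins would have wrong residues at CUN and AUA, so build your database by translating those coding sequences yourself with table 3.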